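How much does a promising beginning prove? In Hydra deprived of head and foot, prolonged wounding activates head-associated Wnt genes even in a strain that grows no extra heads, possibly because inhibition intervenes. An intermediate sign gives too hopeful a forecast when the outcome has further conditions to meet.

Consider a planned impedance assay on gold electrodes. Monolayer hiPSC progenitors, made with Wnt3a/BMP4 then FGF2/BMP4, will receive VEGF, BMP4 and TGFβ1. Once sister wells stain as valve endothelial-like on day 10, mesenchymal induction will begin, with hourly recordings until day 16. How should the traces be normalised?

Dividing by uninduced traces assumes that those wells remain endothelial. The stain no more guarantees this than Wnt activity guarantees a head, and a reference that also converts pulls the ratio toward one, hiding induction.

On standard plates, cells specified this way can start with little ACTA2 and drift within six days, probably an effect of BMP4 and TGFβ1. Laboratories obtain mixed results, and behaviour on electrodes needs checking.

Specify instead with 100 ng/mL VEGF alone in E6, maintaining it in reference wells. Express each trace relative to its own day-10 value and inspect the references separately. Divide by them only after confirming that uninduced cells on the electrodes retain PECAM1 and nuclear NFATC1 at day 16.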